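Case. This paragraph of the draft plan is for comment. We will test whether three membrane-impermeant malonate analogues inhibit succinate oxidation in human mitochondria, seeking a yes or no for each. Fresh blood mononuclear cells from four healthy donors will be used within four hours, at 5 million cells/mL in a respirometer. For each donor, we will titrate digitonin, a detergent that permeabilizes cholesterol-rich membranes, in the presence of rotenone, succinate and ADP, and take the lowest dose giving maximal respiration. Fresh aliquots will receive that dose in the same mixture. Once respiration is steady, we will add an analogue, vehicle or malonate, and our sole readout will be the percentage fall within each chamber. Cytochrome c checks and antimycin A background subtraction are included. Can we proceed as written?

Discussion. The percentage fall will reflect inhibition if the oxygen consumption comes from succinate oxidation, the analogue reaches the mitochondria responsible, and nothing else lowers the rate after addition.

Incomplete permeabilization is the most obvious threat, because intact cells would be shielded from the analogues. However, rotenone suppresses their respiration on endogenous substrates, and succinate itself enters intact cells poorly. They therefore contribute almost nothing once the antimycin A background is subtracted. The cells producing your signal are essentially those that digitonin has opened, and a different opened fraction would change the starting rate without much changing the percentage fall. Platelet contamination or uneven cell counts should likewise leave a yes or no about human mitochondria intact.

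Too much digitonin could damage the outer membrane and make respiration decline by itself. You already choose the lowest fully effective dose for each donor, apply it under the same conditions and check with cytochrome c, while the vehicle chambers reveal drift and dilution.

The analogues must also cross the inner membrane, since the succinate site of complex II faces the matrix. A compound that blocks the isolated enzyme might fail to enter, and another might act by blocking succinate transport. Those possibilities would matter for a claim about mechanism, but both give the correct answer to your question of whether mitochondrial succinate oxidation is inhibited.

Finally, malonate competes with succinate, so abundant substrate could conceal a very weak analogue. Your malonate arm shows whether competitive inhibition is detectable in this mixture, and a negative applies to the concentrations tested, as in any inhibitor screen. The same arm shows whether the modest respiration of these cells gives enough signal to resolve a fall. Four donors, with each chamber serving as its own baseline, are reasonable for identifying clear effects.

I am confident that the design answers the question you have set. Please proceed as written.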